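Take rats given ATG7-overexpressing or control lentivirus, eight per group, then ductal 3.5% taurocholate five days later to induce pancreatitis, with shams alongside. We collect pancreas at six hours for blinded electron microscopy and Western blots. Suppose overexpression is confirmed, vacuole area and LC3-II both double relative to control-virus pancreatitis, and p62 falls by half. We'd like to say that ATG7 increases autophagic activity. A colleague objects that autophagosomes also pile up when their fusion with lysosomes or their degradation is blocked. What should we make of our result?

We can reasonably read the result as increased autophagic activity with ATG7 overexpression, relative to control-virus pancreatitis. The fall in p62 is what allows us to say so.

Our colleague is right about vacuole area and LC3-II taken alone. Both measure how much autophagic material is present at six hours, and that can rise through faster formation or slower clearance. The possibility deserves attention in pancreatitis, where lysosomal degradation is often impaired. However, the two explanations make different predictions for p62, which is carried into autophagosomes and destroyed with their cargo. If the extra vacuoles came from blocked fusion or degradation, p62 should accumulate, or at least stay level. Instead it has halved, as we would expect if more cargo were completing the journey.

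For a block to remain the explanation, something else would have to lower p62 substantially, such as reduced synthesis or a shift into insoluble aggregates, and do so selectively in the overexpressing rats. Nothing in our results points that way. Both groups received lentivirus and the same taurocholate challenge, so the impairment caused by the model is already present in our comparator. ATG7 also acts in LC3 lipidation, during autophagosome formation, so a single change at that step accounts for all three observations.

We should keep the claim to what we compared. Degradation could still be less efficient than in a healthy pancreas, and doubling LC3-II does not mean that flux has exactly doubled. Measuring its size would require a comparison with and without a lysosomal inhibitor such as chloroquine.

We can therefore write that ATG7 overexpression increased vacuole area and LC3-II while lowering p62, indicating enhanced autophagic activity at six hours.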